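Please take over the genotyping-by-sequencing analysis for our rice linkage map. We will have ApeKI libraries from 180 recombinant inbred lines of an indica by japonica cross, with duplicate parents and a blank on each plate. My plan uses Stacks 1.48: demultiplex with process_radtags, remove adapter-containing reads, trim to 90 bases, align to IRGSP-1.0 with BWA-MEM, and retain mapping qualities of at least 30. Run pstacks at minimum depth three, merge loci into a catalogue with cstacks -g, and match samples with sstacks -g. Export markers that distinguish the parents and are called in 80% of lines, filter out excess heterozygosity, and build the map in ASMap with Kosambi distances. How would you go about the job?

An ApeKI fragment can be sequenced from either end, and many are short enough for the read to run into adapter. Discarding those reads loses some loci, but largely the same ones in every line. An indica by japonica cross should still supply more polymorphisms than 180 lines can resolve. Opposite ends of a fragment may also become separate Stacks loci, but these should cosegregate and add little map length.

Aligning to a japonica reference puts indica reads at some disadvantage. Divergent reads may be clipped or fail the mapping threshold, and a lost restriction site removes an allele altogether. However, requiring distinguishable parents and calls in 80% of lines should eliminate most such loci, because roughly half the lines would lack data. The likely cost is local gaps. Position-based matching with -g is appropriate for pstacks output, and the age of Stacks 1.48 does not itself undermine these calls.

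A depth of three can make a heterozygote look homozygous. That would be serious in an F2, but recombinant inbred lines are mostly homozygous, so errors should be largely confined to residual heterozygous segments. Collapsed paralogues are addressed by the mapping quality and heterozygosity filters, while the duplicate parents and blanks should expose calling errors and contamination.

The lines have also passed through generations of selection at hybrid sterility loci, so blocks of distorted segregation are likely. Your plan sensibly has no strict one-to-one segregation filter, which could delete those real regions. Any resulting false linkage between chromosomes should be evident from the reference coordinates.

I would go ahead as planned, through to ASMap with Kosambi distances. I am fairly confident that this will give a sound map of the twelve chromosomes, with the main remaining risk being thin coverage in repetitive or highly divergent regions.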